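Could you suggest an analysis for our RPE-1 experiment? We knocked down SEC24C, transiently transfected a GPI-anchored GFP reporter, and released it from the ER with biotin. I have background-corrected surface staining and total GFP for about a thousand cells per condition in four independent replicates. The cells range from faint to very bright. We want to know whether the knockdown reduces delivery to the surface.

Report transport separately by expression level, and keep the healthy bright cells. SEC24D may handle light loads alone, so pooling cells or capping expression could hide a defect under heavy load.

Divide each cell's surface signal by its total GFP. Within each replicate, call the top fifth of control GFP values high, split the rest into low and medium, and apply those boundaries to both conditions. For each class, calculate R = median knockdown transport / median control transport. Prespecify the high class as your main comparison, and test log R against zero across replicates.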